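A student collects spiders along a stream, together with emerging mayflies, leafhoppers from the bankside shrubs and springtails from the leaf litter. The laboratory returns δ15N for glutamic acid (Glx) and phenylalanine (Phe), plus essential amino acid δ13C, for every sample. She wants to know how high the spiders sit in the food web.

**1. Which equation should she use for the spiders, and why?**

She needs one that counts the spider's own step separately. The standard equation assumes that each step widens the Glx−Phe difference by about 7.6‰, but spiders appear to add only about 1.9‰. It therefore underestimates their trophic position (TP) by about 0.75. Dividing everything by 1.9 also fails, because lower steps fractionate normally. She should use:

TP = 2 + (δ15N_Glx − δ15N_Phe − β_mix − 1.89) / 7.64

**2. How does she set the baseline and place the prey?**

The producer difference is β_mix = 3.4 × f − 8.4 × (1 − f), where f is the fraction of protein derived from algae rather than C3 plants. She estimates f for each spider from essential amino acid δ13C, confirms from the carbon data that the mayflies depend on algae, and counts any litter share as terrestrial.

Prey take TP = 1 + (δ15N_Glx − δ15N_Phe − β_mix) / 7.64, with their own f. She should not adjust β to put them at 2, which would erase real omnivory and microbial steps.

**3. How can she judge the answer?**

The spider constant rests on thin feeding evidence that excludes web builders. Within each channel (algae, living plants or litter), she subtracts the lowest-level prey's Glx−Phe difference from the spiders'. Intermediate consumers make this a noisy upper bound, but values well below 7.6‰ argue against the standard constant.

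She then propagates uncertainty in f, the measurements and the constants, using standard deviations of 1.39‰ for spider enrichment, 0.6‰ for ordinary enrichment, 0.9‰ for algal β and 1.6‰ for plant β. Spiders should end up about one level above their diet-weighted prey. The equation undercounts chains where spiders eat spiders, and it does not apply to other predators or bulk δ15N.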